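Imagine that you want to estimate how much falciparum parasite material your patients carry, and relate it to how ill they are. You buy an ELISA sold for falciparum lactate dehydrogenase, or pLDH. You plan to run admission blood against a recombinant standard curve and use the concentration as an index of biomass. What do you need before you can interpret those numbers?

You need to know whose enzyme you are measuring, and a standard curve cannot tell you. Consider the Bioline P.f/P.f/P.v rapid test. There, some malariae and ovale infections produce the falciparum pLDH line on its own, and malariae can make it dark. The antibody probably binds their enzyme too. Not every laboratory gets the same result, and none of this proves anything about your ELISA, but it gives you good reason to test it.

So take about ten samples that PCR shows to be purely malariae or ovale, without choosing them by antigen result. Run them with your kit lot, beside falciparum and uninfected blood that must come out as expected. Any signal above cutoff among those ten means the assay alone cannot name the species. And if all ten are blank? You could still be missing a reaction in nearly a third of such infections.

Above all, identify your patients' parasites by expert microscopy or four-species PCR, especially when HRP2 is absent. Treat for falciparum while you wait, and calculate falciparum biomass only for confirmed infections.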